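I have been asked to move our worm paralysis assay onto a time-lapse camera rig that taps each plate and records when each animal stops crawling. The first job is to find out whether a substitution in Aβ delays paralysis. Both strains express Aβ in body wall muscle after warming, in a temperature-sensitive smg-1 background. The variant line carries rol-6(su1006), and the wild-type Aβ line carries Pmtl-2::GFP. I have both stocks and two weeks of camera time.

Before booking anything, I need another strain. Rollers tend to paralyze later than intestinal GFP worms carrying the same Aβ construct, despite their awkward movement. With this pair, an inert substitution could look protective, and a camera would merely time the misleading gap more precisely.

I will request a wild-type Aβ Roller in the same smg-1 background. After a pilot to set the recording window and check the software's calls by eye, I will warm synchronized third-stage larvae from 16°C to 25°C. Each of at least three runs needs three populations per genotype, totaling over 100 worms. My answer will be the variant's time to 50% paralysis minus that of the Roller reference recorded alongside it.

I also want an immunoblot about 24 hours after warming, with whole-lane Aβ normalized to loading, in case the variant simply makes less.

The marker delay is known from only a few strains, and its cause is unsettled. Recording both wild-type Aβ lines will show me their gap on this rig, though I cannot use it to correct other strains.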